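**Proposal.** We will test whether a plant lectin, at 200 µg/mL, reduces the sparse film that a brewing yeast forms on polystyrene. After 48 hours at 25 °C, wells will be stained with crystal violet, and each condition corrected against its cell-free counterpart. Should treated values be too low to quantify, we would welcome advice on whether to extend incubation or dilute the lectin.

**Review.** Each condition has its own cell-free correction, which presumes that an additive behaves identically in empty and occupied wells. Where occupants diminish its contribution, the correction overshoots.

In bacterial assays, added protein can stain more in sterile medium than in culture, probably by coating plastic that cells would otherwise occupy or clear. For yeast this is only a suspicion, but unquantifiably low values could be false inhibition, and diluting the lectin might even yield a convincing dose response.

Before changing conditions, plot raw absorbances for yeast and sterile wells, with and without lectin. If sterile lectin wells clearly exceed lectin cultures, they cannot be those cultures' background, although a lower reading would not validate them. Do not clip negatives to zero. Reanalyse both cultures against sterile medium plus buffer, list lectin-only staining separately, and settle any remaining ambiguity by examining attached cells microscopically.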